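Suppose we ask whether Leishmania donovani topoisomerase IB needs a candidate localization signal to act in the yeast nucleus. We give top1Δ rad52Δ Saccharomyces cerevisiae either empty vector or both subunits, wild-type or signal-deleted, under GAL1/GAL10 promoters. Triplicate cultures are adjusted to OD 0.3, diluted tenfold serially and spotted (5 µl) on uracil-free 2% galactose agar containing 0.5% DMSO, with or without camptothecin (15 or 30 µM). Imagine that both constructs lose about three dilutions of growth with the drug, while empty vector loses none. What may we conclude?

Camptothecin traps topoisomerase IB on cleaved DNA, and replication converts these complexes into double-strand breaks that rad52Δ cells repair poorly. With yeast Top1 absent, drug sensitivity therefore reports active Leishmania enzyme on nuclear DNA.

Could inducing a foreign topoisomerase in such fragile cells cause the growth loss by itself? It might slow them, but the plates with and without drug contain the same galactose and DMSO, so that burden is present on both. Each strain is scored against its own drug-free spots, and these grew well enough to reveal a difference of three dilutions. That roughly thousandfold loss is due to camptothecin, and the unaffected empty-vector strain shows that it requires the introduced enzyme.

We may conclude that the candidate signal is not required for the enzyme to act in the yeast nucleus under these expression conditions. The deleted version still assembles, reaches nuclear DNA and forms drug-trapped complexes, giving sensitivity comparable to wild type at the resolution of tenfold spotting.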